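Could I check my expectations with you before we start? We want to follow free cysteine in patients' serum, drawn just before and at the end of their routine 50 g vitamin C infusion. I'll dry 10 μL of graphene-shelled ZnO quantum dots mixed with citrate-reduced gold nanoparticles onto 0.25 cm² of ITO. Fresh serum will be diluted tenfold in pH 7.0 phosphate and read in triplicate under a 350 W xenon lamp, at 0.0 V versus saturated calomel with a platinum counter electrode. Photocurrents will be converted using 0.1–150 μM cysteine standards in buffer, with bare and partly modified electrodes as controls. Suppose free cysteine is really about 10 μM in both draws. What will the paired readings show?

Let me start with what makes the signal. Light generates electron–hole pairs in the ZnO, and cysteine raises the photocurrent by donating electrons to the holes. Gold binds thiols and may give cysteine some advantage, but other good electron donors can feed the same process. Ascorbate is one of the best, which is why it is routinely added to photoelectrochemical cells to boost the current.

So how much will be there? Fifty grams is about 280 mmol. Spread through roughly 15 L of extracellular fluid, with some lost in urine, that leaves something like 10–20 mM in serum at the end of the infusion. After your dilution, the electrode sees roughly 1–2 mM ascorbate alongside 1 μM cysteine. Even if it responded a hundred times more weakly to ascorbate, that would look like an extra 10–20 μM cysteine in the cell, or 100–200 μM in serum.

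Would pairing cancel it? No, because the ascorbate arrives between the draws. Beforehand, serum holds perhaps 50 μM, which along with urate could already bias the reading, but the infusion raises that a few hundredfold. Buffer standards and partly modified electrodes won't correct for this, and triplicates will just repeat it.

You can see the size of the effect by spiking pre-infusion serum with 15 mM ascorbate. Ascorbate oxidase might help, but it consumes oxygen and the sample handling could cost you cysteine, so you'd need to check recovery. For the patient comparison, I'd block the thiols immediately after collection and measure cysteine by LC–MS, or use a fluorescent thiol label with HPLC.

As planned, the end-of-infusion samples will read far higher than their partners, possibly saturating the electrode or exceeding your calibration range. You'll see a large apparent rise in cysteine that is really the vitamin C.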